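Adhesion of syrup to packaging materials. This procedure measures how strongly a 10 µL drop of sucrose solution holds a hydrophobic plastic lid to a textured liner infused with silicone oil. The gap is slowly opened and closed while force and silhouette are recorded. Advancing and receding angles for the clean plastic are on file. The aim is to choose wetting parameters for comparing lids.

1. Cycle a sessile drop's volume on the plastic before and after oil reaches it, and estimate the oil's own angle. Oil crossing the bridge may only partly wet the lid, leaving a ridge that pins. A widened range signals this and makes the filed angles unsuitable.
2. Follow angle and radius at each end separately. With pinning, the liner does nearly all the sliding, while the lid's angle sweeps perhaps twice its dry range without plateaus. Treating the lid as slippery would miss this.
3. Confirm transfer with dyed oil, since the ridge can be too small to see.
4. Measure the cloaked tension γ by pendant drop, because oil lowers it.
5. Compare the sensor reading with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the measured angle, contact radius and signed principal curvature radii at one plate.
6. Repeat step 1 for every plastic. The evidence comes from glycerol–water on methylated glass, and a lid that sustains a continuous oil film may behave differently.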